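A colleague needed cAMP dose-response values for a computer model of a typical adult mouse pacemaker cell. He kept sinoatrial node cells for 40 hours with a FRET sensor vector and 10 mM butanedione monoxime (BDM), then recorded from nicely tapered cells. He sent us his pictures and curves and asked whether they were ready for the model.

Repeat the culture in 20 µM (S)-nitro-blebbistatin, washing it out before recording. It preserves length and spindle fraction, whereas BDM lets cells shorten and round up as unsupplemented medium does. Your tapered cells may therefore be exceptions, unsuitable for defining a typical cell. Ordinary blebbistatin, near 6.5 µM, holds length but sacrifices some spindles and interferes with FRET. Because findings vary between labs, check random fields at 0 and 40 hours before modeling, measuring length and the elongated share of all cells, rounded ones included.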